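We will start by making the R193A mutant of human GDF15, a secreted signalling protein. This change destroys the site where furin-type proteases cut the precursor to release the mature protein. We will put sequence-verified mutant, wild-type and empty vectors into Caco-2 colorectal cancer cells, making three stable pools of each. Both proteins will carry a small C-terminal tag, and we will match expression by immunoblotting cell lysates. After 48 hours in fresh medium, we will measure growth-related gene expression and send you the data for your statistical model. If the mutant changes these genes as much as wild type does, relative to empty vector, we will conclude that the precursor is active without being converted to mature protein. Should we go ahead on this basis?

R193A removes an arginine that furin needs, but does that make the precursor uncuttable? The conclusion depends on it. Several other arginines remain in the same exposed linker, and trypsin-like proteases can cut after a single one. Caco-2 cells make such enzymes, including matriptase on their surface, and any serum could supply more. A cut a few residues from the usual position would leave the disulfide-bonded mature domain intact. The mutation could therefore send extra precursor into the medium, where it has up to 48 hours to be converted by another route.

Would the lysate blot reveal that? Probably not, because it mainly samples protein still travelling through the cell, while released product is discarded with the medium. Mutant lysates could show only precursor even as mature protein accumulates outside. If the response saturates, a small cleaved fraction could match wild type, giving exactly the result meant to prove precursor activity.

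What about the cells' own GDF15? Empty vector accounts for its baseline contribution. However, the protein dimerizes, so mutant chains could pair with native, cleavable ones and alter their release. That seems a lesser risk, but an antibody against the tag would miss it.

Could the tag or stable selection mislead? The tag might weaken activity, but both proteins carry it, and two inactive proteins would simply resemble empty vector. Three independent pools should average out integration effects. Neither worries me much.

I would not go ahead with that decision rule. I am confident that it cannot exclude mature protein, though unsure how much will actually form. Before collecting expression data, run reducing immunoblots of concentrated 48-hour medium from all three groups, using an antibody against the mature domain and a dilution series of mature standard. Then test whether the amount found in mutant medium, or the detection limit if none appears, changes those genes in control cells. Only if that dose falls short would I credit the precursor.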